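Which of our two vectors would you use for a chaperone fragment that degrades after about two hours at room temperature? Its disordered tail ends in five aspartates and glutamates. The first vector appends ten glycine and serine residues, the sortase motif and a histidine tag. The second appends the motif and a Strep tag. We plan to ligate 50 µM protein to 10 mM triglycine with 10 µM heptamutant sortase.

Besides changing the tag, your choice changes what lies just upstream of the enzyme's target. That local context can set the pace of a reaction even where nothing is folded.

The second vector puts five acidic residues against the motif. Sortase ligation at such a junction can still be incomplete after four hours, possibly because the motif's leucine binds less readily. Your fragment would be decaying while you waited.

Take the first vector, because an acidic tail needs separating from the motif however flexible it is. One glycine is enough for over 90% in four hours, but you need the ten-residue spacer, which should finish within 30 minutes at room temperature. Make sure that a glycine follows the motif, confirm conversion by intact mass at half an hour, and purify straight away.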